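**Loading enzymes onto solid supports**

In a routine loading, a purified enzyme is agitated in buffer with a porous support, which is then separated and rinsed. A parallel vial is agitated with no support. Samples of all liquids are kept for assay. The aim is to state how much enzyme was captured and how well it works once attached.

1. Determine total protein and activity in the starting liquid (P₀, A₀) and in the combined supernatant and rinses (P₁, A₁). Never skip protein. Agitated supports can inactivate unbound enzyme even when the parallel vial stays fully active.
2. Use buffer agitated with support as the protein blank, and inspect for precipitate, because leached material and precipitation both distort the balance.
3. Measure the rinsed support's total activity, A_obs, under matching conditions so that rates can be compared.
4. Test whether A₁/P₁ is below A₀/P₀ by more than replicate error. This reveals inactivation in the liquid, whose prevalence across supports is poorly known.
5. Report yield = (P₀ − P₁)/P₀ and effectiveness = A_obs/[(P₀ − P₁) × A₀/P₀]. Both require nearly pure enzyme, since protein stands in for enzyme.
6. Call any figures based on lost activity apparent. They can overstate yield and understate effectiveness about twofold, and are worst when little binds.
7. If inactivation appears, test a lower speed, but also compare units per gram of support, because gentler loading need not give a more active product.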